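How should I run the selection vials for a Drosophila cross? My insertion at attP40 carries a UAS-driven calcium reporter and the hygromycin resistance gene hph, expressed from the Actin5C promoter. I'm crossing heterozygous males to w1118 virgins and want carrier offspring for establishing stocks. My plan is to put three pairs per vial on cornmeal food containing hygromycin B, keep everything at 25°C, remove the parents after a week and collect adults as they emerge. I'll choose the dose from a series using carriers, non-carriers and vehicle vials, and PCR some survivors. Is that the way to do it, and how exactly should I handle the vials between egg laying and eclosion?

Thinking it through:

I'll start with how a non-carrier could reach adulthood. Maternally supplied resistance would be one route, but your insertion comes through the father, so the eggs have none. Carrier siblings might lower the drug level somewhat, although the enzyme works inside cells and needs ATP, so I wouldn't expect much detoxification of the food. Too low a dose is covered by your series, and PCR of survivors checks the result in mixed vials. Live yeast paste would be a more practical escape route, because it gives larvae something undrugged to eat.

Could true carriers go missing? Actin5C drives broad expression independently of GAL4, while the reporter should stay essentially silent, so I expect protection with little burden. Your w1118 mothers are sensitive and might lay less over a week on drug, but adults generally tolerate more than young larvae, and poor laying would be obvious against the vehicle vials. At 25°C, offspring take about ten days to emerge, so removing parents on day seven keeps the generations apart.

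I see no good reason to change your plan, and I expect it to work. Mix the hygromycin evenly into food that has cooled before pouring, and leave off the live yeast. After removing the parents, simply keep the vials plugged and upright at 25°C with normal humidity. They need no redosing, larval transfers or other special handling. Collect from about day ten through day eighteen, allowing for some delay on drug, and take females as virgins for your stock crosses. The survivors will be heterozygous, so balance the second chromosome or make it homozygous as usual.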